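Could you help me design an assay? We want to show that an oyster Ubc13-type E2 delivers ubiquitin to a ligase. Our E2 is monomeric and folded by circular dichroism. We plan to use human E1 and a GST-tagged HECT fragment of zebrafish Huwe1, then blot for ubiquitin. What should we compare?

Most people would worry about misfolding, but your spectrum makes that unlikely. I'd think harder about the customary comparison with an empty tube, since anything added can affect a signal through properties you aren't testing. Yeast raise electrical resistance across gut cells, mimicking a tighter barrier, possibly just by lying there.

Your E2 could similarly earn undeserved credit. Truncated human GST-HUWE1 can yield a smear with a variant that cannot carry ubiquitin, yet none without it. Whether your fragment does so needs checking.

Replace the catalytic cysteine with alanine, verify folding, and compare it with wild type at equal concentration. Also test charging for up to ten minutes without ligase or variant partner, looking for a reducible 8.5 kDa shift. You need both that shift and a smear lost in the mutant. If the wild type looks inactive, try ligase reactions with and without partner, watching for monoubiquitination and free chains.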